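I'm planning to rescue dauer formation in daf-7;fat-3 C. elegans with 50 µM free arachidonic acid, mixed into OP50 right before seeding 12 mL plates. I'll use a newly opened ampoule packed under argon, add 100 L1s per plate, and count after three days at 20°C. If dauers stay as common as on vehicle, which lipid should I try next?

Best answer: Most people would blame an oxidised stock, but a fresh ampoule under argon makes that unlikely. I'd look at the gap between where you put the compound and where it works, because anything held up along the way will seem ineffective. An active antibiotic can look useless against bacteria inside implanted tubing, probably because tissue plugs keep it out. Your equivalent of the plug would be the worm's membranes, and you could end up abandoning the right lipid.

Try the same fatty acid as its methyl ester. In this strain, methyl arachidonate lowers dauer formation at 50 µM while the free acid doesn't measurably help, presumably because the ester enters more easily. Sodium arachidonate probably won't solve it, since it becomes the same species as the acid in buffer.

Make the ester 100 mM in ethanol (31.9 mg/mL) and add 6 µL to each plate's bacteria just before spreading. Compare with 6 µL of ethanol, and be prepared for partial rescue.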